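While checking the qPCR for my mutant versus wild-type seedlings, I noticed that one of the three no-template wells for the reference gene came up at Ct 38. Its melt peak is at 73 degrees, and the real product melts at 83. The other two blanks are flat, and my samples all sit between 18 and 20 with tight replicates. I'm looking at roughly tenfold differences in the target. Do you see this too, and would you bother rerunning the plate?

I wouldn't rerun it. A late signal in an occasional blank is common with SYBR assays, and a melt peak ten degrees below the real product is almost certainly primer dimer. Contamination with your template would melt at 83.

It is also far too small to matter. Ct 38 is at least 18 cycles behind your samples, equivalent to about 250,000-fold less signal, whereas your tenfold difference is about 3.3 cycles.

Just glance at the sample melt curves for a single peak at 83, note the odd well in your records, and carry on with the analysis. If blanks on later plates start melting at 83 or coming within about five to ten cycles of your samples, switch to fresh water and primer aliquots. If the dimer becomes frequent, try lowering the primers to about 200 nM and setting up on ice.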